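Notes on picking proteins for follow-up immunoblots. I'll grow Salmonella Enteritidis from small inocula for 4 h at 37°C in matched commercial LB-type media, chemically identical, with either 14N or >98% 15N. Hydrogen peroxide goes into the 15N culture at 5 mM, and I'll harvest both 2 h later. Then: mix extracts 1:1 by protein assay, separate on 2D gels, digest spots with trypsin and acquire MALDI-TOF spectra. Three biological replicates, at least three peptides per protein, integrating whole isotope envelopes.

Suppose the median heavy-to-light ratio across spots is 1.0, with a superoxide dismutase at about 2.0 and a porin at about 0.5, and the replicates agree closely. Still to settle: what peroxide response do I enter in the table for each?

A cell entering the heavy medium meets the same nutrients as its counterpart in the light medium. Because label and peroxide always go together, any isotope effect would be reproduced across replicates and counted as a response. However, nitrogen-15 changes reaction rates only slightly, typically by a few percent at most in steps involving bonds to nitrogen. In chemically identical media, that is very unlikely to double one protein and halve another.

Over the first four hours, the cell divides many times, diluting the light protein from the small inoculum to a negligible level. Residual nitrogen-14 in the medium broadens the heavy peptide envelopes, but integrating them whole accounts for that. Incomplete labelling would also tend to pull ratios down generally, and cannot plausibly produce these opposite changes around a median of 1.0.

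When peroxide arrives, the cell induces its defences within minutes and slows its growth while catalases remove the oxidant. By two hours, much of the peroxide may be gone and the cell may be recovering, while the control has moved further towards stationary phase. Most proteins persist far longer than their transcripts, so the harvest still records the accumulated response. Some of that response, particularly for the porin, may arise through altered growth, but this remains a consequence of treatment. Mixing by protein amount removes the difference in total biomass.

The table should therefore show the superoxide dismutase as increased about twofold (heavy/light 2.0, log2 ratio +1) and the porin as decreased to about half (heavy/light 0.5, log2 ratio −1). Both entries describe relative abundance in the measured spots two hours after adding 5 mM peroxide, compared with the time-matched untreated culture. No further normalisation is needed, and both proteins are reasonable choices for immunoblotting.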